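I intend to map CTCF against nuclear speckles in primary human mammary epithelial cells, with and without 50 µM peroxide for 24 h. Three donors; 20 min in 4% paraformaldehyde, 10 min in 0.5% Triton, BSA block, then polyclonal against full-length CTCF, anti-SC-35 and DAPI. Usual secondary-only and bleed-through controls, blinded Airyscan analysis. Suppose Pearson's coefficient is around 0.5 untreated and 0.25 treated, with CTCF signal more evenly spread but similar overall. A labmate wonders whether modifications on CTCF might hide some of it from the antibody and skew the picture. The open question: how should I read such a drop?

Your labmate's idea has a reasonable basis, since CTCF is phosphorylated, SUMOylated and poly(ADP-ribosyl)ated, and stress can change those marks. But a polyclonal against the full-length protein generally recognizes several separate epitopes. To halve the correlation, modifications would have to block most of that binding selectively at speckles. Uniform dimming would barely affect Pearson's coefficient, while losing a substantial speckle pool would tend to lower the total signal. You have similar overall signal spread more evenly, which fits redistribution much better, so I think masking is unlikely.

The coefficient also depends on the other channel. Stress can make speckles rounder or change their number, which could shift the correlation without CTCF moving. They would have to change markedly to explain a fall from 0.5 to 0.25, and you would see that in the SC-35 images. It also wouldn't explain why the CTCF pattern itself becomes more even. Calculate the coefficient within intact DAPI-defined nuclei, so that shared dark background and dying cells don't contribute.

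I would read the drop as reduced association of CTCF with nuclear speckles after peroxide, most likely because it redistributes through the nucleoplasm without much change in abundance. Mean CTCF intensity inside speckles relative to the surrounding nucleoplasm, taken from the same images, would express that directly. Halving the coefficient doesn't mean that half the CTCF has left, and the result describes spatial proximity without establishing a change in binding to speckle proteins or DNA.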